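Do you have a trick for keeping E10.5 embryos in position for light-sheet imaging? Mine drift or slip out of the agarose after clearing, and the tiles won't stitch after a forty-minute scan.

The most useful trick is to fix the agarose block to a rigid support, so that it can't slide or swing. Embed the embryo before clearing in 1 to 1.5% low-melting agarose, leaving a few millimetres around it and a spare tab at one end. Remove excess buffer and swirl the embryo in molten agarose at about 37°C first, because a liquid film lets it slip out later. Clear the whole block, allowing extra time for each step, then attach it by the tab.

For aqueous methods such as CUBIC, use about 2% agarose and embed after delipidation but before index matching, so that much of the size change is already over. Blot the tab and secure it with cyanoacrylate gel. For BABB, DBE or ethyl cinnamate, dehydrate the block thoroughly and use a solvent-resistant screw clamp or spike, since solvents can loosen glue.

Slow drift often means that the gel is still swelling or shrinking. Equilibrate it at least overnight in the same batch of medium that will fill the chamber, then let the mounted sample settle in the microscope for 30 to 60 minutes. Keep the chamber covered and its temperature steady. If you must use a capillary, extrude only enough gel to expose the embryo.

Before committing to a scan, image one landmark twice, ten minutes apart, then again after a quick circuit of the tile positions. Movement at rest suggests incomplete equilibration or a creeping mount, while a jump after travel means you need a tighter grip or slower stage moves. If agarose still fails in aqueous medium, try a snug FEP tube with an agarose plug beneath the embryo, accepting some optical loss in high-index media.

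Use 15 to 20% overlap and acquire all channels for each tile before moving on, or lower the magnification to fit the embryo in one field. BigStitcher's affine or non-rigid registration may rescue your existing scans if the movement was mostly between tiles.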